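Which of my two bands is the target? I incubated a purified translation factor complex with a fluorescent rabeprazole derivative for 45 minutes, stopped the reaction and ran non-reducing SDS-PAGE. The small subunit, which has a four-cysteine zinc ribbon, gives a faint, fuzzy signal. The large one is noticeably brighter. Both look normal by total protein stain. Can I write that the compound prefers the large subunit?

Not yet, because the bright subunit may have received its label second-hand. Your compound forms a disulfide that other thiols can attack, leaving the original target faint and its neighbour fluorescent. No stopping reagent reverses that.

Repeat with N-ethylmaleimide (NEM) added first and a much shorter incubation. NEM blocks the attacking thiols, whereas the zinc ligands are mostly spared and still react with your compound.

Prepare 0.2 mg/mL complex in reductant-free, chelator-free 50 mM Tris, 150 mM NaCl, pH 7.5. Combine 10 µL with an equal volume of freshly dissolved 40 mM NEM. After 10 minutes on the bench, add 10 µL of 3 µM probe directly. Add non-reducing loading buffer 2.5 minutes later.

If transfer was responsible, the small band should sharpen while the large one fades. How much this helps across proteins is unknown, so test 0, 1, 10 and 50 mM NEM and use the minimum that works. Too much can destroy zinc sites. For a blank, use the non-activatable thioether probe, since NEM-treated protein should still label.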